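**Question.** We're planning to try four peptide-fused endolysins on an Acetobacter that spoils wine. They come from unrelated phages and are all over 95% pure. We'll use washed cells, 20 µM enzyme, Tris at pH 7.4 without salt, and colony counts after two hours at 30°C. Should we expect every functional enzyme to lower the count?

**Best answer.** You're putting unrelated candidates through one environment, which tends to hide any whose working range lies elsewhere. The repair enzyme APE1, for example, barely cuts certain DNA lesions in its standard buffer, but cuts them with less magnesium and mild acidity. Your Tris could similarly make a functional fusion look like a dud.

I can only suspect this for Acetobacter. Against Salmonella, though, a fusion can fail in salt-free Tris at pH 7.4 and still kill in HEPES at 7.4 or Tris at 8.0, for reasons unknown. Try all four in both buffers, at 20 mM and both pH values, sampling over 12 hours. Include enzyme-free controls for each, and disregard conditions where those die too.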